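What do I lose by accepting only flawless examples? I have been reading about rotary molecular motors, whose speed is measured by filming attached beads. Keeping only beads that draw clear circles throws out many working motors with smudged tracks, and can leave a sample that is too slow.

Maize geneticists face something similar when they require a fertility-restoring mutation in every fertile descendant. An occasional plant owes its fertility to a new mutation elsewhere, and that plant eliminates the correct gene. Both rules demand something that real cases sometimes lack.

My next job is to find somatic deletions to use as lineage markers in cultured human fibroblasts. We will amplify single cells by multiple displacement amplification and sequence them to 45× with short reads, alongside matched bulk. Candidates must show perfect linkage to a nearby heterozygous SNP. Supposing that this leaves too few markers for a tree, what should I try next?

Perfect linkage gives each observation a veto. Since observations are fallible, some true cases will be vetoed and never examined again. My equivalent of the exceptional plant is a read from a real deletion that looks like reference because it was mismapped or wrongly clipped. Such reads cost about 30% of true deletions, so I could abandon cells that hold usable markers. The plant can be tested with another cross, but resequencing my amplified DNA cannot exclude an early chimera, so I need a different guard against false calls.

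I would first reanalyse the existing reads, requiring at least two that support the deletion, tolerating one reference-looking read on its haplotype, and allowing no deletion reads on the other. For each cell, I would fit the candidate rate against read support as a constant plus a decaying error term, then keep calls from the lowest support threshold that brings the estimated false share below 10%.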